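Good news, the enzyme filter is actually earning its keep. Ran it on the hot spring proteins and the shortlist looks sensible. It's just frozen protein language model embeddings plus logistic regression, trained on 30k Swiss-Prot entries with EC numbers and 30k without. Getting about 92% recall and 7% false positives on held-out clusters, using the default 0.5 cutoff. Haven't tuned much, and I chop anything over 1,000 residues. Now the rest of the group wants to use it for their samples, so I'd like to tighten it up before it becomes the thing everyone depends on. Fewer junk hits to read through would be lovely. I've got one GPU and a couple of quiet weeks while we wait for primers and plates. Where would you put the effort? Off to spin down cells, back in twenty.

I'd put the effort into the labels and the cutoff, and keep the model. Even well-annotated Swiss-Prot entries without EC numbers can be enzymes, so your 7% may overstate the error. Ignoring scores, grade all negatives as enzyme (reaction or catalytic GO term), likely enzyme (name, family or active site, excluding inactive relatives), nonenzyme (known noncatalytic role, no catalytic evidence) or uncertain. Compare the held-out fraction flagged per grade, then read the 100 highest-scoring false positives. Enrichment in the enzyme grades suggests label errors, so drop those grades and the uncertain group from training. If the hits are inactive relatives or binding proteins, add similar negatives from outside your held-out clusters. Refit on cached embeddings, and measure false positives on nonenzymes with and without the uncertain group, since clear nonenzymes may be easier.

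Raising the cutoff is the quickest way to cut junk. If your current rates hold, a sample with 30% enzymes gives about 15% false hits, while one with 10% gives about 40%. Annotate 200 to 300 of the group's proteins across the score range, choose a cutoff on half and check it on the rest, keeping clusters together and weighting by how common each score band is.

Next, check errors by length. Chopping can remove a catalytic domain, so try overlapping 1,000-residue windows and take the top score, watching for extra false positives. Flag partial genes too. If junk persists, add Pfam evidence and try a small neural network on the same embeddings before considering fine-tuning.

Save the last two days for packaging one versioned command that turns a FASTA file into a ranked list, so people can stop reading when the hits thin out.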